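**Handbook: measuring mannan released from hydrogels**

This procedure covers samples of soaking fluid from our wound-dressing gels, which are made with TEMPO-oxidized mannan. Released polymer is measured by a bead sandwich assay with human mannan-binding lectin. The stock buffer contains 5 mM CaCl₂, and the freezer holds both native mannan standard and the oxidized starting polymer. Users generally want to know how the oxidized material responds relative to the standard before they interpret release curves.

Oxidized mannan can read disproportionately low against native mannan at 5 mM calcium, even when its carboxylates are far too scarce to deplete the buffer. Using 30 mM or more can narrow the difference without eliminating it.

1. Make assay buffers with 5, 30 and 100 mM CaCl₂. Evidence across materials is thin, so each new polymer needs checking.
2. Serially dilute both stocks in each buffer, from 100 ng/mL to well under 3 ng/mL, because saturation hides differences.
3. Keep calcium unchanged during capture, washing and detection, since each stage depends on lectin binding.
4. Include separate blanks and excess-EDTA controls to establish background and calcium dependence.
5. Calculate R as oxidized divided by native concentration at equal unsaturated, blank-corrected signal. A falling R with a stationary native curve reveals a buffer contribution.
6. Record all ratios and adopt the lowest calcium level on the plateau, adding levels if needed. This isolates the gap that calcium cannot close.
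7. Read release samples against the oxidized stock in that buffer, because a native standard would still underestimate them.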